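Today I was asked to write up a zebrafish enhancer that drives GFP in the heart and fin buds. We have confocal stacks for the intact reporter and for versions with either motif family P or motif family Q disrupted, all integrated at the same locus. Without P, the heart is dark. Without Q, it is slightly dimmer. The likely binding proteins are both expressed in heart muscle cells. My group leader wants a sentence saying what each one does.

I could write that both activate, but these images can't support it. Suppose Q recruits a repressor and P keeps it from working. Losing P would darken the heart, and losing Q would do little because that repression was already blocked. A knockdown of the P factor would darken the heart under either explanation. What I need to know is whether removing Q brings the dark reporter back.

1. I'll build the version lacking both P and Q at the same locus. Until it is scored, both roles stay open.

2. I'll stain stage-matched embryos from all four lines together for GFP RNA and a reference transcript, and take their ratio separately in heart and fin. Scaling each fish to its brightest pixel would erase overall differences.

3. I'll compute Q mutant minus intact, then double minus P mutant. A flat or slightly negative first value with a clearly positive second means P counters repression through Q, and might activate too. Two positive values would suggest an ordinary repressor opposing an activator. No rescue leaves P plausibly activating, or opposing something I haven't tested.

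4. To check directness, I'll misexpress the Q factor in part of the heart in each line. For each embryo I'll subtract the normalized peak in unexposed cells from that in exposed cells, then compare with controls by a rank test, starting with 10 to 25 embryos per group. Repression should emerge without P and vanish when Q is also gone. A response that persists without Q is probably indirect.

5. I'll check my edits against overlapping predicted and footprinted sites, especially if restored expression spreads too far.

The evidence for this arrangement comes from reporters of one fly enhancer, so I can't say how likely it is in fish. The fourth line will test it here. My sentence will name motifs until the proteins are independently identified.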